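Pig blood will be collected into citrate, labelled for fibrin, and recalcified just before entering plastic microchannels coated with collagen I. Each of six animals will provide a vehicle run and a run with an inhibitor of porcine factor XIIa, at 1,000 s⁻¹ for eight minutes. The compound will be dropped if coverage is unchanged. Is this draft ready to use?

The stopping rule depends on one mild condition. Components that govern a hard-working system often seem unimportant when it is ticking over. In fungi, variants that secrete more enzyme can be indistinguishable from the parent until secretion has been induced for days, probably because only then are the altered steps stretched.

Your undemanding condition is collagen without tissue factor. Human blood makes little fibrin on it in eight minutes. If pig blood behaves similarly, you could drop a working compound.

In human blood, adding immobilised tissue factor can increase the amount of fibrin lost to factor XIIa blockade, so don't assume that it masks inhibition. Findings are inconsistent across labs, and extending them to pigs is only a suspicion. Revise as follows.

1. Coat paired collagen patches, overlaying the downstream one with about 500 pM tissue factor.
2. Titrate until vehicle fibrin appears mainly between four and eight minutes, and make this patch primary.
3. Check that a reference blocker verified against pig factor XIIa reduces fibrin there. If not, adjust the tissue factor.
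4. Compare absolute reductions on both patches within each animal before deciding on the compound.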